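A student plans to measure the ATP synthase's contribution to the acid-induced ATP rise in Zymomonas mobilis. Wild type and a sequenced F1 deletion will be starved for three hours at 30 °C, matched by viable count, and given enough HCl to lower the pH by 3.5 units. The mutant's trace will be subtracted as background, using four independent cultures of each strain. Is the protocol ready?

The subtraction assumes that taking away one activity leaves all the others as they were. Activities often depend on common parts, however, and when two fail together, the one that was targeted is blamed for both. Trimming a protein's docking site for its partner 14-3-3, for example, can seem to abolish binding in cells. Affinity falls only moderately, but the trim also hinders the phosphorylation that binding requires.

Here the activity taken for granted is substrate-level ATP production, and the starved F1 deletion is poor at it, for unknown reasons. Neither sequencing nor colony counts will reveal this. Its flat trace would assign the whole rise to the synthase, although a metabolically competent FO deletion, lacking the proton channel, still shows a smaller rise.

The protocol therefore needs the FO deletion and a positive control. Divide each starved batch of all three strains among acid, mock and 5 mM glucose. Express ATP per biomass, and correct each change from time zero for the mock. Reject as background any mutant whose glucose response falls well below wild type. For one that responds normally, wild type minus mutant after acid provisionally estimates the ATP requiring intact synthase. If neither qualifies, give no figure.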